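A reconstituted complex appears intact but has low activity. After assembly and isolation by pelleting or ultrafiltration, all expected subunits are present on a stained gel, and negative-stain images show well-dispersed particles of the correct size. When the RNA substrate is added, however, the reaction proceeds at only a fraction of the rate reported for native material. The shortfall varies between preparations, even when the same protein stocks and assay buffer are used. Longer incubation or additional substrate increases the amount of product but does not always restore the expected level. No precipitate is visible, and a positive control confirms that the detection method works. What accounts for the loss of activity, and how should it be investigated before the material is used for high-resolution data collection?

Most likely, only a variable fraction of the particles is active. Gels and negative stain cannot show correct active-site assembly, and variation from identical stocks points to assembly or isolation. I would consider these causes, in order:

- Particles may be misassembled or short of one subunit, since both isolation methods can retain faulty complexes and small aggregates. Try slower, ordered assembly followed by a 10 to 30% glycerol gradient.
- Isolation may damage particles or remove a weakly bound cofactor. Use a sucrose cushion or gentler concentration, and add back required metals or nucleotides.
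- Carried-over nucleic acid or assembly additives may block the site. Check A260/A280 and an RNA-stained urea gel, then wash more thoroughly.

The quickest test is to assay one batch before and after isolation at equal complex concentration, also recombining some with its supernatant or filtrate. Low starting activity implicates assembly, rescue indicates a lost component, and loss without rescue suggests damage. Mixing with native material tests for a diffusible inhibitor.

Next, run single-turnover kinetics and an active-site titration. A normal rate constant with few active sites confirms an inactive population. Uniformly slow particles suggest a missing factor or modification, so compare with native material by mass spectrometry.

Hold off on collection until two or three preparations approach native specific activity, because classification may not separate active from inactive particles. Failing that, use native complex.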